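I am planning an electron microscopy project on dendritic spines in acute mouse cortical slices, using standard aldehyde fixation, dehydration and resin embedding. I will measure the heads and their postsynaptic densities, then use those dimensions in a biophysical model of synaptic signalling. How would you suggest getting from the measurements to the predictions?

Run the model on two versions of your geometry. Leave one as measured. In the other, multiply head length and diameter by 1.22 and head volume by 1.81, which assumes equal scaling in all directions. Use the measured postsynaptic densities in both.

In this tissue, your preparation yields heads some 20% narrower than high-pressure freezing does, without detectably altering the length of the densities. A single raw run could therefore hide a dependence on preparation, while enlarging everything would inflate the synapses. It remains open whether the fixed heads are shrunken or the frozen ones swollen.

If the two versions lead to the same conclusion, publish the raw values. If they don't, check your own material, because the effect is not consistent across labs. Divide tissue from several mice between the two preparations, measure it blind, and compare median head areas within each animal. Ratios tightly grouped around 1 justify raw values, and erratic ratios call for more mice. With a consistent shift, fit your own factor and publish predictions with and without it.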